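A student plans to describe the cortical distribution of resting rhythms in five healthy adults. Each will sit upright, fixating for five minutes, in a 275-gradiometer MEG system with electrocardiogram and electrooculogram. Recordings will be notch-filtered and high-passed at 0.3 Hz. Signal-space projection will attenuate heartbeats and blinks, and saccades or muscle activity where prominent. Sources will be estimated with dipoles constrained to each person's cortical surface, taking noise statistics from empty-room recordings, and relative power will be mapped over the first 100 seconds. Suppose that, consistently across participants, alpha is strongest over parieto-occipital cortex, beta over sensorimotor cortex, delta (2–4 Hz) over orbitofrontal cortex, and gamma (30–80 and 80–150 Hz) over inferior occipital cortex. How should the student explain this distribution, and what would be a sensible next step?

Parieto-occipital alpha and sensorimotor beta match well-established cortical rhythms. The other two peaks are suspicious because orbitofrontal cortex lies just above the eyes, and inferior occipital cortex lies near the neck muscles. Eye movements produce slow signals, while muscles holding the head upright produce broadband high-frequency activity.

Projection removes only the dominant patterns of selected artefacts, so small eye movements and tonic muscle activity can remain. Empty-room recordings contain neither, and a cortex-constrained model must assign both to cortex, usually nearby. Consistency across participants is no reassurance, since they share the same anatomy and posture.

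The student should therefore interpret alpha and beta as cortical, but orbitofrontal delta as probably ocular and inferior occipital gamma as probably muscular. The next step is to check delta's coherence with the electrooculogram and inspect posterior edge sensors for broadband power, ideally adding neck electromyography. The maps should then be recomputed after removing ocular and muscle components, for example by independent component analysis, before either peak is attributed to the brain.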